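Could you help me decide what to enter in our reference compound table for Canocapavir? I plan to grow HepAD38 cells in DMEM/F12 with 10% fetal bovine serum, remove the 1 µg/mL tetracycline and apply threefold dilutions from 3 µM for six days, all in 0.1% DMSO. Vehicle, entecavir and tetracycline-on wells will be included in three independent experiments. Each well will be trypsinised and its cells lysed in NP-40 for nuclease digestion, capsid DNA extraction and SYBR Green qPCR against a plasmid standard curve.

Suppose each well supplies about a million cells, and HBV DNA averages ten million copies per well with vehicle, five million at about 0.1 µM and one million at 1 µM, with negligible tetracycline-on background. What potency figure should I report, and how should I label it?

The counts give 50% inhibition at about 0.1 µM and 90% at 1 µM. A curve with a Hill slope of one and a midpoint of 0.1 µM predicts 91% at 1 µM, so the figures agree. The endpoint also suits the mechanism: canocapavir is a capsid assembly modulator that prevents pregenomic RNA packaging, and it is present from the start of induction.

One possible distortion is DNA from the integrated HBV transgene or from pre-existing capsids, which would create a drug-insensitive floor. This would need to approach a million copies per well to shift the midpoint appreciably. Nuclease digestion removes unprotected DNA, and the negligible tetracycline-on signal shows that neither source matters here.

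Cell loss could also mimic inhibition when results are expressed per well. However, explaining the midpoint would require losing half the cells, whereas every well supplies about a million. The decline is therefore from roughly ten copies per cell to five and then one.

The table entry should be canocapavir EC50 ≈ 0.1 µM (100 nM) for reduction of intracellular capsid-associated HBV DNA in HepAD38 cells, measured by qPCR relative to 0.1% DMSO after six days of treatment from tetracycline withdrawal in 10% serum. The final value should come from the three fitted curves, and an EC90 of approximately 1 µM can be listed alongside it.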